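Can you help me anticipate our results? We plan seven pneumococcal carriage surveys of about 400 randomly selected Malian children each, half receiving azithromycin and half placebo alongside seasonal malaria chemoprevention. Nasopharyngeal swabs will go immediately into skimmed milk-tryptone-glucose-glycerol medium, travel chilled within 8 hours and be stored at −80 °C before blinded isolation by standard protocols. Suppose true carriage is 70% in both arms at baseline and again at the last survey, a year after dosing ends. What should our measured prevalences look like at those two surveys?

I first want to compare how quickly pneumococci die with how long they have to wait. Chilled in this medium, they remain recoverable for a day or more, so eight hours is comfortably short. At −80 °C they keep for years, so even baseline swabs stored until the end should hold up. A typical carrier's swab holds very roughly thousands to millions of organisms, and plating a few percent of it still gives many colonies. Even a twofold handling loss would erase only carriers already near the detection limit. I would expect to miss a small minority, similarly in both arms.

Could azithromycin still suppress growth or thin out carriage? Its half-life is around three days, so a year is over a hundred half-lives, and recolonisation takes weeks to months. Neither carried-over drug nor lingering suppression should matter at the last survey, and baseline precedes dosing.

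That leaves sampling. With 200 children per arm at 70%, the standard error is about 3.2 percentage points, giving a 95% range of roughly six points either way for each arm and nine for their difference, slightly wider if children cluster in households.

I would therefore expect measured prevalence close to 70%, probably about 65–70% after allowing for missed light carriers, in both arms at both surveys. That is roughly 130–140 positive children per arm, with individual estimates plausibly ranging from about 60% to 76%. There should be no systematic difference between arms or between baseline and the final survey.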